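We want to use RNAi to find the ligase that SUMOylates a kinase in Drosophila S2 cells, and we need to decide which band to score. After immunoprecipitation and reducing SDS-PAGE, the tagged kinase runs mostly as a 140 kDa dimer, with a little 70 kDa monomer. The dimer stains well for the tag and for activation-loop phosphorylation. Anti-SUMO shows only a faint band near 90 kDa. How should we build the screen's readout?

Convert the dimer to monomers by prolonged incubation in reducing 2× SDS loading buffer before scoring SUMO. The reason follows from how a band arises:

Signal ∝ protein on the membrane × modifications per subunit × epitope accessibility.

Signal per unit protein tracks modification only if accessibility stays constant. A dimer that survives SDS may retain enough structure to push SUMO accessibility toward zero. Each epitope has its own accessibility, so good tag and phosphosite staining cannot exclude this. A knockdown that merely loosened the dimer could even appear to increase SUMOylation.

Dissociation removes that variable. Immunoprecipitate with NEM to preserve SUMO, keep a routinely prepared reference, and try 5, 15, 30 and 60 minutes at 95°C as unvalidated starting points. Choose the mildest treatment that turns nearly all dimer into recovered monomer. Probe for tag and SUMO at 85–90 kDa and above, confirming specificity with SUMO protease.

Evidence for masking is limited, so check whether SUMO signal rises over the reference. If it does, dissociate every screening sample.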